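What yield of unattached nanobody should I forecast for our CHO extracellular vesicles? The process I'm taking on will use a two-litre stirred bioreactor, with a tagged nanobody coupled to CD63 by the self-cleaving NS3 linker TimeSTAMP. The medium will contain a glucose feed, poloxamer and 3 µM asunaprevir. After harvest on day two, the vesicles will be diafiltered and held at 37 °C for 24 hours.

Any forecast rests on a conversion that is forbidden throughout culture and then expected to happen in purified material. I can't simply equate the amount packaged with the amount converted. Taking away a brake helps only if the machinery still runs in its new setting, and otherwise the precursor just sits there.

Our precursor is CD63–nanobody, and the warm hold is its only scheduled chance to split. The nearest case I know is Cre on this anchor and linker in HEK293-derived cells. There, inhibited cultures give vesicles with intact fusion and a mere trace of free protein, and days of incubation after washing change nothing. Why is unresolved. Our cells and cargo differ, so my forecast is provisional: decent loading, but very little unattached nanobody. An assay for total tag would then badly overstate the usable yield.

Free cargo is more likely if we never add asunaprevir. With Cre, the linker seems to act slowly enough that some fusion reaches the vesicles regardless. Before committing the reactor, I'll run two shake flasks, at zero and 3 µM, harvest at 48 hours, and blot equal particle counts with and without the hold. If the pattern carries over, the untreated flask should give more free nanobody per particle, and the hold should add none. I'll then run the reactor without drug and freeze straight after purification, trying a DnaB mini-intein linker if the yield is still short.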